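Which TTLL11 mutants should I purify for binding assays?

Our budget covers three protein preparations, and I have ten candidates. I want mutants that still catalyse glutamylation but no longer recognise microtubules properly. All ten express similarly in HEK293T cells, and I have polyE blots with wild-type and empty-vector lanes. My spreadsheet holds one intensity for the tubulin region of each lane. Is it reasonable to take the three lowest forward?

Best answer: That would favour dead or misfolded enzymes and could discard the ones you want. Your boxes include an unidentified TTLL11 substrate sandwiched between α- and β-tubulin, which remains glutamylated when microtubule binding fails. If it supplied a steady third of the wild-type signal, a mutant with no tubulin activity would still appear one-third active, even after you subtracted empty vector.

Rerun the lysates on a gel that separates the tubulins, adding I594W as a binding-defective reference and E441G as a dead one. Find α and β using their own antibodies, because the next polyE band under α need not be β. Then give all three bands separate boxes.

For each lane, divide β polyE by total tubulin, subtract the empty-vector ratio and express the result relative to corrected wild type. Do the same for the middle band. Choose mutants with low β signal and a preserved middle band, which suggests working catalysis with poor microtubule recognition.

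This distinction comes from qualitative overexpression blots, so treat it as a shortlist until you have tested the purified proteins on microtubules.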